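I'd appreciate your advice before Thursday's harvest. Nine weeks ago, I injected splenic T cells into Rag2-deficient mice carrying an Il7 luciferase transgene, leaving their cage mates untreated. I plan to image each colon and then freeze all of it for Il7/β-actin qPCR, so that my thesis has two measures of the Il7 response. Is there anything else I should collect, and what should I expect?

Fix a piece for epithelial cell counts, because you may see less light but higher Il7/β-actin. T cells shrink the overgrown epithelium that makes IL-7. The camera registers that loss, whereas qPCR mostly cancels it because reference RNA is lost too. T cells also use up IL-7, apparently loosening the receptor-dependent brake on its gene.

Calculate treated-to-control ratios for light and epithelial number, then divide the light ratio by the cell ratio. A value above one should accompany increased mRNA. Not every lab finds this pattern, so confirm it in your animals.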